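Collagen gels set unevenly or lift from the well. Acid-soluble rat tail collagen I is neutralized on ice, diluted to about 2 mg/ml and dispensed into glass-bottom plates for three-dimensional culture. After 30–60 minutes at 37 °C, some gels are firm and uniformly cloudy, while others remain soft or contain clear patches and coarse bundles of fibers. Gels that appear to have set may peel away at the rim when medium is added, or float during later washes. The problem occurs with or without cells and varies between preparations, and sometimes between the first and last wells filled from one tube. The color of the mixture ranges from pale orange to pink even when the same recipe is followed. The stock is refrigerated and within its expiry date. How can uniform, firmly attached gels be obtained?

Inconsistent neutralization is the likeliest cause, as the variable color suggests. Orange mixtures are too acidic and set poorly. Combine one tenth volume of 10x medium or PBS, water and HEPES (10 to 25 mM final) on ice, add the collagen, and titrate with NaOH to pH 7.2 to 7.4, checking with narrow-range paper. Record the volume for each lot. Use a positive-displacement pipette for the viscous stock, mix until no streaks remain, and spin briefly in the cold to clear bubbles.

Differences between first and last wells point to incomplete mixing or gelling in the tube. Chill the tips, make small batches and dispense within five minutes. Transfer straight to a prewarmed metal block in a humidified incubator, since slow warming produces coarse bundles, and leave undisturbed for 45 to 60 minutes.

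Lifting needs its own fix because collagen grips glass poorly. Coat with 0.1 mg/ml poly-D-lysine for an hour, rinse and dry. If gels still lift, follow the coating with 0.5% glutaraldehyde for 20 minutes and wash very thoroughly. Add warm medium slowly down the wall, and wash by hand pipette, leaving some liquid behind.

Test a few cell-free wells first. If they stay soft at the correct pH, try 3 mg/ml or a new lot, since accidental freezing can spoil in-date stock.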